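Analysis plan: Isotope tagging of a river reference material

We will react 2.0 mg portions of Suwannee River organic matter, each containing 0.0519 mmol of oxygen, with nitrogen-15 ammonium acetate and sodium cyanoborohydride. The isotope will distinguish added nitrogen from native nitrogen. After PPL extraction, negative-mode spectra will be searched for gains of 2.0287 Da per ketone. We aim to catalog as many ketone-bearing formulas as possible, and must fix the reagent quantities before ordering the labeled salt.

The working dose will be 10 equivalents of ammonium acetate and 2 of cyanoborohydride per sample oxygen, or 0.519 and 0.104 mmol per vial. We will not add extra as insurance. In this material, raising both fivefold can cut the recovered nitrogen-containing signal by about half, which would shorten our catalog while resembling incomplete labeling. Whether formation or recovery and detection suffers is unresolved, and changing the isotope offers no protection.

Before the main series, we will run 48-hour duplicates at 0/0, 2/0.4, 10/2 and 50/10 equivalents. An additional 10/2 pair will be raised to 50/10 immediately before workup. Acidification will take place in a fume hood because of hydrogen cyanide. We will log the pH before extraction and compare labeled signal and extracted nitrogen per carbon.

Should the top dose equal or exceed 10/2, we will use the smallest dose reaching the maximum. A fall in both the top dose and the late addition will prompt a retest with pH correction or desalting. A fall in the top dose alone will keep us near 10/2.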